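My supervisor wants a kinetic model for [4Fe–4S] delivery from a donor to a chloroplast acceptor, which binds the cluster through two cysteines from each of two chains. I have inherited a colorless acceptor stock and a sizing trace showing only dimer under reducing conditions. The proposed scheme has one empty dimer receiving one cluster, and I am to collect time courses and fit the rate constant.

A hasty fit could miss a dimerization step and report metal release as cluster transfer. Colorless zinc might be holding those cysteines together despite the reductant. I will first incubate the stock overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, then size it against untreated stock. If it splits, a folded cysteine-to-alanine mutant is monomeric, and anaerobic cluster loading restores only the wild-type dimer, my time courses and model will start from stripped, chelator-free monomer. The metal remains a guess until elemental analysis checks it.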